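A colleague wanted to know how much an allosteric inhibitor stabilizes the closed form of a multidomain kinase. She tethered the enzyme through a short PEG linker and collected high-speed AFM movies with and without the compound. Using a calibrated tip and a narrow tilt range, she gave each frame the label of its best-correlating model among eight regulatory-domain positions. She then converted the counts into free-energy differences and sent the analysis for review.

The PEG linker lets the kinase shift between scan lines. The resulting ragged contours can dominate correlation despite her tip and tilt controls, misassigning states and biasing the free energies.

She should simulate scans with a fresh pose perturbation per line, spanning the raggedness in both conditions, and train a network to identify states and reconstruct clean images. Orientation should be fitted only after labeling. Because this approach rests largely on simulation, she should verify it on distorted, held-out trajectories and against independent population estimates before recomputing ΔG = −RT ln(N_closed/N_open) for each condition.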